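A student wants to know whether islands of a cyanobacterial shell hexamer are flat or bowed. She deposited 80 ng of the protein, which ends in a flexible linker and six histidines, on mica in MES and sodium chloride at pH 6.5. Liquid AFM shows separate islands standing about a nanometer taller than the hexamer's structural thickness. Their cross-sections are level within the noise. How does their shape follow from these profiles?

Measured height equals protein thickness plus the gap underneath. Subtracting center height from rim height cancels the thickness, so slope = arctan(rim rise / horizontal distance).

The gap depends on attachment. When a protein loses its cationic tag and is made to bind with magnesium and heavier loading, direct adhesion can pull a curved sheet level. Her protein, however, retains its flexible histidine tether in mildly acidic buffer without magnesium, and the extra height fits a sheet with room to bend.

She can therefore read the profiles as usual. Zero rise gives zero slope, and she should report flat islands under these conditions.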